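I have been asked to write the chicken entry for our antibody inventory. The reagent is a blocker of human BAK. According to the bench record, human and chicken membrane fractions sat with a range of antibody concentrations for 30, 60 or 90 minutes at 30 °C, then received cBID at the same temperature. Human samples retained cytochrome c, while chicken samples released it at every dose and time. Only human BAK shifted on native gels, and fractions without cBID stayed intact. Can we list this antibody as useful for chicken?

Cytochrome c escapes when the activator reaches BAK that antibody has not secured. That can mislead me when pre-incubation is on ice, because a slowly binding ortholog may still be free at activation and needs a warm head start. Here, though, the antibody already had up to 90 minutes at assay temperature before cBID, so cold binding is not the explanation. I will take the negative at face value and enter, "No detectable binding or inhibition in chicken fractions after pre-incubation at 30 °C," with the doses and times tested.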